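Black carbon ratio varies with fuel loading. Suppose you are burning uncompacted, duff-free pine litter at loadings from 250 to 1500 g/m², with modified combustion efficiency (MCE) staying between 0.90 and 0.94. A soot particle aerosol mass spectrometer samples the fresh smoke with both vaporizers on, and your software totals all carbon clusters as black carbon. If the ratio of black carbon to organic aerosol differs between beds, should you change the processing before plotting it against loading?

The telling detail is that MCE remains at 0.90–0.94 even for the heaviest bed. These fires are mainly flaming, and in that range the total of all clusters gives a ratio consistent with thermal-optical analysis.

The cluster total does cause trouble when beds containing duff or damp, compacted litter smolder at an MCE just short of 0.80. Ions with five or more carbons then form roughly nine tenths of the apparent black carbon, and the ratio comes out too high. Such smoke calls for counting only C₁⁺–C₄⁺ and checking against parallel filters. Adding more loose litter has not put your burns in that regime, so variation between beds is no reason to shorten the ion list.

Apply your usual calibration and background subtraction. Integrate black carbon and organic aerosol over the same window for each burn, then divide the first by the second. Judge differences between loadings against the scatter among replicate beds, as you would for any measurement. Keep the full cluster sum and make the plot.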